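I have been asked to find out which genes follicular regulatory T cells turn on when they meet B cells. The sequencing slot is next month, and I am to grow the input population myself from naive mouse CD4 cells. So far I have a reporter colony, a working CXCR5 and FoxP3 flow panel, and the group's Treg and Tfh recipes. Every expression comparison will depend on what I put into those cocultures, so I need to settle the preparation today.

I should activate the cells once, with TGF-β, anti-IFN-γ and anti-IL-4 present from seeding, and sort at 3.5 days. TGF-β induces both markers provided I leave endogenous IL-2 alone. Combining our recipes could leave me sequencing the wrong cells: extra IL-2 suppresses CXCR5, while anti-IL-2 or IL-6/IL-21 erodes newly induced FoxP3. Tregs from immunised mice tolerate IL-6/IL-21 with TGF-β, but mine will be culture-made. I expect about 40% or more double-positives, though that is one laboratory's yield, so I will check by intracellular staining before committing samples.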